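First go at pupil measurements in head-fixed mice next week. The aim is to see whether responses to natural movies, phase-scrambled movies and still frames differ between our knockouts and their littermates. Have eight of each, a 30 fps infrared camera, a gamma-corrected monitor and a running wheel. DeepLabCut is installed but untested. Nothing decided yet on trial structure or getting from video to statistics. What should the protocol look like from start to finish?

I'd run three sessions per mouse, blind to genotype.

1. Start habituation now, building from 10 to 40 minutes over five days.
2. Fix camera exposure and adjust ambient light until the pupil is mid-range. Record frame pulses, a screen photodiode and wheel speed together.
3. After five minutes of grey, interleave 20 trials per condition, each eight seconds plus twelve of grey. Match luminance and contrast.
4. Pilot DeepLabCut this week, labelling eight pupil edge points in 200 varied frames. Facemap is a good fallback.
5. Fit ellipses to points above 0.9 likelihood, interpolate gaps under 0.5 seconds, low-pass at 4 Hz and subtract a one-second baseline.
6. Test genotype by stimulus on trial means, with random mouse and clip effects, including stimulus slopes by mouse. Compare running and baseline size too, since either can mimic a genotype effect.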